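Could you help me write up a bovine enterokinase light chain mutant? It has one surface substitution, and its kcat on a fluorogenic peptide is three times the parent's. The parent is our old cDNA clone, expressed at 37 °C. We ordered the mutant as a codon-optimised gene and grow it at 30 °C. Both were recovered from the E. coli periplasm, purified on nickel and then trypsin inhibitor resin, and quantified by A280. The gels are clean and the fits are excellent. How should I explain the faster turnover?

First establish that the substitution causes it. Your enzymes also differ in codon usage and expression temperature, which can shift the apparent kcat of an identical protein severalfold. The inhibitor resin does not rule this out. An impaired molecule may still bind, and A280 counts it as working enzyme.

1. Introduce the substitution into the parent's cDNA, changing only that codon. This, together with a shared expression temperature, matters most.
2. Purify the parent after expression at 30 °C and at 37 °C. Choose the temperature giving more activity per milligram, even if it yields less protein.
3. Produce both enzymes at that temperature with the same host, induction and purification. If one expresses poorly, grow more culture.
4. Make independent preparations, say three of each, and compare the mutant's advantage with their spread. An excellent fit says nothing about preparation quality.
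5. Titrate active sites if you can. Calculate kcat = Vmax/[active sites], and report the active fraction, [active sites]/[total enzyme].
6. If rates drop at high substrate, fit v = Vmax/(1 + Km/[S] + [S]/Ki). When Km approaches Ki or your highest concentration, kcat and Km are poorly separated, so rely more on kcat/Km.
7. Remake both enzymes together at the other temperature and check that their ratio persists.

The evidence for this expression effect is limited to enterokinase and lacks replicate preparations. Misfolding is an inferred cause, and fitting uncertainty may contribute, so do not apply a correction factor to your existing values. Step 2 will show how much temperature matters in your hands.

If you must write now, report apparent constants and state that the mutation is confounded with gene version and expression temperature. Save the mechanistic explanation until the gain survives a matched comparison.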